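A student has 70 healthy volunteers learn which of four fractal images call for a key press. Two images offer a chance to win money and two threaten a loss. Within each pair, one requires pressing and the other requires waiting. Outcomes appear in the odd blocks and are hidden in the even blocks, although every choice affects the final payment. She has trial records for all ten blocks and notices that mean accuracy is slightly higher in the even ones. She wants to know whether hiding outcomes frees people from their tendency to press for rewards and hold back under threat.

**1. What should she predict, given the higher accuracy?**

She should predict that this tendency, the Pavlovian bias, will measure larger without feedback, perhaps by a third to a half. Pressing tends to fall mainly for loss cues. That harms go-to-avoid but helps nogo-to-avoid, and both changes enlarge the bias. If the gains outweigh the harm, mean accuracy rises too, so it cannot answer her question.

**2. How should she test that prediction?**

For each volunteer and block, she should compute accuracy in all four conditions and calculate:

Bias = (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win).

Keeping block types separate, she then fits the mixed model accuracy ~ action × valence × block type × centered block number. Nogo, avoid and no-feedback are coded +0.5, and their counterparts −0.5. A positive action × valence × block type coefficient means more bias without feedback. She should retain its participant random slope if estimable, since omitting it can overstate precision.

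Block number matters because hidden outcomes come later on average, and practice need not shrink the bias. Her report should give the time trend and the changes in each condition, overall accuracy, and go minus nogo accuracy. A trial-level logistic refit checks dependence on the percentage scale, while comparing each even block with its neighbors checks for nonlinear learning.

**3. Would an increase prove that Pavlovian influence had strengthened?**

It would not. Invisible consequences may lower perceived control and favor Pavlovian responding, but general caution could give the same pattern if go-to-win stays near ceiling. She should compare models in which go bias, Pavlovian weight or both vary by block type, and measure or manipulate perceived control in a follow-up. Evidence for the expected increase is thin, and it may not carry over to patients, prolonged extinction or unpaid blocks.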